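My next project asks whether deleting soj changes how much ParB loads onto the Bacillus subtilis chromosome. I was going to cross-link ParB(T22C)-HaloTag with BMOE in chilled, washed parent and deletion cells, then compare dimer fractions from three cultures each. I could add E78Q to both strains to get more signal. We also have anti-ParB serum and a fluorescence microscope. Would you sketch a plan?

Change the main readout. Under that handling, ParB with normal hydrolysis gives almost no gate dimer even when it forms bright foci, so two faint bands would not show equal loading. Skip E78Q too. Its strong dimer mostly persists without the strong parS sites, and its foci are fainter.

1. Use untagged, hydrolysis-proficient ParB in both backgrounds, and perform ChIP with your serum.
2. Run qPCR at parS, flanking DNA and a distant locus. Normalize each to its input, then express parS and flank recovery relative to the distant locus.
3. Image foci in matching fluorescent strains to see whether the change agrees in direction.
4. Check ChIP-seq peak widths before claiming a change in totals, since these methods report local enrichment. If the widths differ, a first thing to try is summing background-subtracted signal across each enriched region as a relative measure.

A cross-linking readout would have to distinguish cells with and without parS and follow ChIP before you could trust it for loading. Base your soj conclusion on ChIP and the images.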